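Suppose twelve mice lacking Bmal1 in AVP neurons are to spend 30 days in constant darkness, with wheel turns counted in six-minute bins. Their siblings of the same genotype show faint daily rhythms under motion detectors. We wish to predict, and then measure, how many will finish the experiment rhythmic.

Counts reflect the clock filtered through a behavior. A strong oscillator imposes its period on both running and general movement, but a weak one may sustain only one pattern. These mutants usually retain home-cage rhythms while losing wheel rhythms after 10–20 days, so predict few rhythmic finishers, without assuming rescue by exercise.

A periodogram pools cycles, so early order can mask later disorder. Therefore, compute separate chi-square periodograms for days 1–10 and 21–30 per mouse, controls included. Since laboratories' findings conflict, check the prediction while also recording motion.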